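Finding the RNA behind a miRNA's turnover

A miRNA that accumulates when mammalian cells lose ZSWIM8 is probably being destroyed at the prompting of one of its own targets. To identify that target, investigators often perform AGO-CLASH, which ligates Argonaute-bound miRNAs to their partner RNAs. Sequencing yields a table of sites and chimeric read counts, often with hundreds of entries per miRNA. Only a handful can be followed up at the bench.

Rank plausible sites by their predicted binding energy with the miRNA's 3′ region alone, most negative first. Extensive pairing there changes Argonaute's conformation and promotes degradation. Read counts establish binding but predict degradation poorly, because they also depend on expression and ligation efficiency.

To decide which sites are plausible, add about 10 upstream nucleotides to each peak, model the duplex, and apply five requirements.

1. The seed match is perfect.
2. The site lies in a UTR or noncoding RNA.
3. No mismatch run after the seed exceeds seven nucleotides.
4. The miRNA's final 13 nucleotides form at least six consecutive pairs.
5. Vertebrate phyloP is positive for both paired segments.

Test about three expressed candidates per miRNA by CRISPR interference, looking for a rise in the miRNA, but not its passenger strand, with two guides. Confirmation requires deletion of the endogenous site.

These criteria miss unconserved or weakly paired triggers, and laboratories report mixed results. Verify that established triggers rank highly in your data, remembering that the criteria were modeled on them.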